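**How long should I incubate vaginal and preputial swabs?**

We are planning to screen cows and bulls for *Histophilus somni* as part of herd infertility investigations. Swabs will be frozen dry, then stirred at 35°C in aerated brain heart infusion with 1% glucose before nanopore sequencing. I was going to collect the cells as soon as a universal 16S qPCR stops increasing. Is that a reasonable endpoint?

**Best answer**

Use an *H. somni* qPCR to choose the endpoint. Universal 16S mostly reflects the abundant organisms and can miss a late rise in a minor one.

That happens with dry-frozen nasopharyngeal swabs from feedlot calves. Total 16S flattens at 10 h in your broth, while *H. somni* DNA in some if not all positives continues up to about 14 h, typically tripling coverage or better. Genital swabs carry different competitors, so both the enrichment and its timing need testing in your material.

Put three or four known-positive genital swabs and one negative, frozen as usual, into 14 mL of broth each under air-permeable seals. Spin down 1 mL at 0, 8, 10, 12, 14 and 16 h. Quantify *H. somni* as copies per mL and inspect each positive's curve. I would do this for each swab site.

With no increase over 0 h, withhold negative reports and see whether fresh swabs or supplemented broth in 5% CO₂ help. Otherwise keep the broth. Pencil in 14 h, and move the harvest to wherever your curves peak.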